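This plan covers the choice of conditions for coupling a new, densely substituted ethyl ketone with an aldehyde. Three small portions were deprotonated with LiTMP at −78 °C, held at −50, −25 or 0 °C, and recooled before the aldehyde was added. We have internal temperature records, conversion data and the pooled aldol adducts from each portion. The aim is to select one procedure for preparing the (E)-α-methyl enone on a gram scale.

The deciding measurement will be the final E/Z ratio. Ranking by aldol conversion would assume that every adduct eliminates to E, yet enolization above −30 °C can leave roughly a quarter as Z despite recooling and excess DBU.

1. Keep the three batches separate. Acetylate each in THF with 4 equivalents of acetic anhydride and 5 of DMAP for 30 minutes at 0 °C, then quench at pH 7 and purify.
2. Stir each with 35 equivalents of DBU in THF overnight at room temperature, and quench at pH 7.
3. Integrate the β-vinyl protons before chromatography can distort the ratio. E normally lies downfield, near δ 6.6 for a simple enone. Verify it by an NOE between the α-methyl and γ-protons.
4. Purify, then select on E fraction and isolated E yield.

We expect to adopt the −50 °C hold, lasting 20 minutes and monitored internally. Precedent is limited to a few related ketones, so our own ratios will settle the choice.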